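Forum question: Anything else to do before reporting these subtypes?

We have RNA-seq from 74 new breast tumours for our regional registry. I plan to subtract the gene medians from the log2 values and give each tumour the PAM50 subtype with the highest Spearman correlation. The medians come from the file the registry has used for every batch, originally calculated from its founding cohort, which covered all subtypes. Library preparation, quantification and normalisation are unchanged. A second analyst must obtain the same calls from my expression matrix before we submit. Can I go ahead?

Best answer: Your medians come from a saved file, so both analysts will subtract exactly the same numbers. Yes, go ahead.

Disagreement between runs arises when each run draws a fresh random set of tumours to calculate its medians. Many tumours are almost tied between two centroids, so even large draws matched for oestrogen receptor status can change about one call in twenty. In that case you would classify once, calculate gene means within each subtype across the cohort, and recentre on the unweighted average of those means. Your workflow has no random draw, so that source of variation is absent. Rebuilding the reference would only make this batch less comparable with earlier ones.

A saved reference does require matching quantification and normalisation, which you have. Subtract each stored median from that gene's log2 value, correlate each tumour with the centroids, and report the highest. Give your colleague the same median file, centroids and software version, and expect identical calls. That agreement confirms the computation, although a borderline tumour remains biologically ambiguous.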